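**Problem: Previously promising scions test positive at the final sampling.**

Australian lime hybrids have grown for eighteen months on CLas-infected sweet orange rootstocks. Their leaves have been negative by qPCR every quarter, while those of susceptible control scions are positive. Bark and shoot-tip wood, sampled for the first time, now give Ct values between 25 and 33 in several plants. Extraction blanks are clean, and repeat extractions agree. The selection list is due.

**Likely cause:** The rootstock is probably delivering bacteria to the stem, where qPCR detects both live and dead cells. Even a strong signal at the tip can occur without leaf infection or transmission.

**Action:** Do not remove a hybrid on stem Ct alone. List it provisionally, and run these checks alongside susceptible controls.

1. Confirm rootstock infection and continue separate midrib and flush tests. Initially, read Ct up to 34 as positive and 34–36 as suspect.
2. Graft two 3–5 cm apical budwood pieces onto healthy sweet orange, assaying part of each. Tip-prune after three months and test recipient leaves at 12 and 24 months. Treat failed grafts as missing.
3. Finish by cutting to 5 cm above the union and testing new leaves after 30 days.

**Decision:** Discard for reproducible leaf infection or control-level transmission. If only the controls turn positive, report "apparently resistant, with bacterial DNA in stems." Continue monitoring, because the supporting greenhouse evidence is limited and cannot exclude low-level infection.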